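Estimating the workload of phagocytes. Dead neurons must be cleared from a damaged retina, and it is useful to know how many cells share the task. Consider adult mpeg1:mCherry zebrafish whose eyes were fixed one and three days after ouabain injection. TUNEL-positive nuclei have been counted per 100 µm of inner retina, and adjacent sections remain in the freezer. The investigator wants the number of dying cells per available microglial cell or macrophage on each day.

The ratio depends on a complete denominator. Although mCherry marks essentially all leukocytes in healthy retina, many apparent macrophages lack it at these times. Dividing by red cells therefore inflates the workload, and a changing shortfall can create a false trend.

Stain adjacent sections for L-plastin and DAPI. Within the boundaries used for TUNEL, count all intact nuclei enclosed by L-plastin-positive cytoplasm, irrespective of mCherry. Swallowed pyknotic nuclei are not additional phagocytes. Convert to 100 × count / length in µm, following the base of the outer nuclear layer.

Next, establish identity on both days with Mpx and H&E. Scarce neutrophils and a predominance of vacuolated, debris-laden cells justify treating the count as microglia plus macrophages. If neutrophils are common, subtract their density. For each fish, the workload is then TUNEL density divided by phagocyte density.

No standard correction can replace the staining, because the shortfall is unquantified and known from one lesion model. Determine it for each day as 1 − (double-positive cells / L-plastin-positive cells).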